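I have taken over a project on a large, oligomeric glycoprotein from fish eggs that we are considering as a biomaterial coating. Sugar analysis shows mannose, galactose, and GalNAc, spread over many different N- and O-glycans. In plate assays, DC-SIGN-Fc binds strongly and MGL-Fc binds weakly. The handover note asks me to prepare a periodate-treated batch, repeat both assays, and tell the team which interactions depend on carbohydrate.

The note seems to assume that oxidized protein is effectively sugar-free. Yet periodate needs vicinal diols, and residues such as 3-substituted galactose or GalNAc will escape. The two receptors could move in opposite directions.

I will therefore begin with separate predictions. Strong DC-SIGN binding probably relies on exposed terminal sugars and should decline. MGL binds weakly although its sugars are present, so it could gain if outer damage opens access to inner residues. That mechanism is unproven, and I cannot assume the direction for this protein.

Next I will prepare native, mock-treated, oxidized, and PNGase F-treated samples. I need a range of periodate doses, since the balance of exposure and destruction may shift.

Should denaturation aggregate the protein, I will try dissociating it in 130 mM glycine and 2.5 mM EDTA at pH 8.6, heating at 60 °C for 15 minutes, cooling, and digesting for 24 hours at 37 °C. Calcium must go back in before either receptor is tested. O-glycans will remain, as would any N-glycans with core α1-3 fucose.

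I also need dissociated protein without enzyme, because losing N-glycans can disassemble oligomers and confuse the comparison. Periodate tends instead to crosslink subunits through Schiff bases.

To see which sugars remain, I will immobilize each sample and apply labeled lectins of several specificities. Oxidized protein may label poorly at its amines and may not enter a resolving gel.

Any increase gets a specificity check. I will put other Fc-tagged receptors on the same batch and put the gaining receptor on an oxidized glycoprotein that it does not normally bind. An increase limited to particular pairs argues against general aldehyde capture. Then I will reduce residual aldehydes and confirm that EDTA and competing sugar suppress binding to the oxidized material itself.

I will tell the team that both treatments are incomplete, so steady or rising binding cannot establish carbohydrate-independent recognition.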